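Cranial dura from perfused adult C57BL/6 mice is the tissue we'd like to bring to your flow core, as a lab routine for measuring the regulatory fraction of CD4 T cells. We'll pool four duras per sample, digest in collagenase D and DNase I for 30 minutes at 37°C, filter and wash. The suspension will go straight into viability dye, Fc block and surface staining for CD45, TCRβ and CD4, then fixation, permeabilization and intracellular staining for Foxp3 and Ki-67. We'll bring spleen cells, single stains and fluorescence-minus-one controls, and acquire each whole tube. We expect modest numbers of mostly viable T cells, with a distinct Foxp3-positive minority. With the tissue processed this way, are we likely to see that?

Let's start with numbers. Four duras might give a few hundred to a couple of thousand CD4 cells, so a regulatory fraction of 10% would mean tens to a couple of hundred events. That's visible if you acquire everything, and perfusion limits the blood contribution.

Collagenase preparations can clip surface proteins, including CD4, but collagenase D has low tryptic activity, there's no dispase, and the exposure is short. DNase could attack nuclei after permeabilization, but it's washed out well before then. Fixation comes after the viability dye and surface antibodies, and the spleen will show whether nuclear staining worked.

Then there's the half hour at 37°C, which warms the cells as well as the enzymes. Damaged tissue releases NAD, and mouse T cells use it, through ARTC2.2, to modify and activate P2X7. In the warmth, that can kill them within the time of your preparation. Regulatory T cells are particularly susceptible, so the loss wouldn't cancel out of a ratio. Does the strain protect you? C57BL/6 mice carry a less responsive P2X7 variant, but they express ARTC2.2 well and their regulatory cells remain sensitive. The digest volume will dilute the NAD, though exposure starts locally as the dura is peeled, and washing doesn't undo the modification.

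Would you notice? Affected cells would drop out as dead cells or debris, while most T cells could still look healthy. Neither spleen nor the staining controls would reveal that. But to overturn your expectation, the loss would have to remove most of the regulatory cells, so what counts is how long they must stay alive and warm. In your protocol, that's a single half hour, with any released NAD diluted into the digest. They then go straight through washing and staining into fixative. This pathway is most troublesome when cells have to survive hours of culture, stimulation or transfer afterwards, and Foxp3 and Ki-67 need none of those. You also aren't gating on CD62L or CD27, the markers it readily causes cells to shed.

The numbers leave room for some attrition, too. If a pool held a hundred regulatory cells and, purely for illustration, you lost a fifth, eighty would still form a clear cluster. As with any tissue digest, the fraction you report describes the cells recovered, and that is no reason to add a treatment to the mice.

So yes, you're likely to see modest numbers of mostly viable T cells with a distinct Foxp3-positive minority. Keep the suspension cold after digestion, as you normally would, and bring the samples prepared as you've described.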